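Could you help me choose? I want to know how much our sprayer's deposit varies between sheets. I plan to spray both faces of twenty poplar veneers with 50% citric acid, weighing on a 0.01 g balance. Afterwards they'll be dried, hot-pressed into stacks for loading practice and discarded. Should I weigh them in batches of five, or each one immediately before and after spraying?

Balance resolution needn't trouble you, since 0.01 g is ample for coats weighing grams.

Coating both sides of a future joint does catch the eye, because a binder that reacts with its substrate needn't behave like ordinary glue. With citric acid alone, two fully coated poplar faces delaminate, for reasons unknown, whereas one coated face bonds well to bare wood. Your stacks may well come apart. But all your numbers will be recorded before the press closes, and nothing afterwards can change them.

The one-face rule matters only where the bond does, so spray both faces as planned. Weigh each sheet separately and promptly, because batches hide the variation you want, and report the standard deviation of the gain per square metre.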